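What do yeast colonies and urine samples have in common? In a yeast repair assay, colonies from broken DNA are counted relative to colonies from an unbroken circle. Certain mutants yield few or none with the circle, probably because of its telomere repeats, so their repair looks too good or cannot be calculated.

Urine metabolites are reported relative to total dissolved material. Heavy drinking lowers that total, so any signal that fails to dilute with it appears to increase. In both, movement in the standard of comparison masquerades as a finding.

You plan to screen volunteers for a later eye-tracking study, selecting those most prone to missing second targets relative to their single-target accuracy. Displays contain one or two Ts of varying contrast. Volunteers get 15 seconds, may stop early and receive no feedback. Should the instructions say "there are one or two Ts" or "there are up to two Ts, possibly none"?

Again the score depends on a standard that circumstances can move.

| Case | Standard | Moved by | False impression |
|---|---|---|---|
| Yeast | Circle colonies | Genotype | Better repair |
| Urine | Dissolved total | Drinking | More metabolite |
| Search | Single-target accuracy | Expectation | More second-target misses |

The direction is a particular fact about searchers. When sure of one target, they keep going until they find it, so singles improve and pairs do not. You could end up selecting people for persistence towards a first find.

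Choose the second wording, because the first inflates the baseline and hence the measured deficit. Let volunteers finish without clicking, and preferably add empty displays. Score each person as easy-alone hit rate times hard-alone hit rate, minus the rate of finding both. Before selecting anyone, inspect those components and check that lone-target misses are not nearly all timeouts.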